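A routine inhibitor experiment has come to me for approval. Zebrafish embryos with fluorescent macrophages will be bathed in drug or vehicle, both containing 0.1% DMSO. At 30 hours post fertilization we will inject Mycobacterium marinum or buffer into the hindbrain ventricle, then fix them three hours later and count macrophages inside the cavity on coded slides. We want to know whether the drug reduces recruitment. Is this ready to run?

The solvent can't account for a difference, because every group gets the same amount.

I pause over using the edge of a cavity to decide which cells have responded. That loses information if recruits build up beyond the edge, pulling down the control count and concealing any inhibition. The infected ear behaves that way at 4 dpf, although it can be scored internally at 3 dpf, and so older ears need their surroundings included.

The error requires a substantial pool of recruits left outside, though. We are injecting the hindbrain ventricle at 30 hours, where responding macrophages move into the cavity and a three-hour interior count is known to work. A surrounding band is unnecessary.

I'll approve the plan as written. We'll count inside the ventricle, subtract the buffer mean from the infected mean within each treatment, and compare net recruitment between drug and vehicle.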